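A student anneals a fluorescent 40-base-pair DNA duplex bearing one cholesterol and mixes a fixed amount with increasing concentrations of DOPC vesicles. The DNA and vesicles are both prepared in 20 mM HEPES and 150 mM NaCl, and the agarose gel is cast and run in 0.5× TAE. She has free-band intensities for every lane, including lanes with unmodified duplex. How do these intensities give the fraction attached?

Let each lane receive an amount N of DNA. Within the detector's linear range, the lipid-free band has a background-corrected intensity I₀ = kN, where k is the signal per unit DNA. If vesicles retain a fraction f, the free band contains N(1 − f), giving I = kN(1 − f). Division eliminates k and N, so f = 1 − I/I₀.

This expression counts retention from any cause. With origami handled in 10–15 mM magnesium, it can include DNA bridged to lipid headgroups by that ion, which is a reason to remove magnesium from both samples and electrophoresis buffers. Here, however, the DNA and vesicles were made in HEPES and NaCl, and TAE supplies no divalent metal. That source of retention is absent, so she can apply the formula to her existing measurements without exchanging buffers.

Laboratories differ in the background binding they observe, so she should make the ordinary check that the unmodified duplex stays unshifted. She can then plot f against lipid concentration as cholesterol-dependent association.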